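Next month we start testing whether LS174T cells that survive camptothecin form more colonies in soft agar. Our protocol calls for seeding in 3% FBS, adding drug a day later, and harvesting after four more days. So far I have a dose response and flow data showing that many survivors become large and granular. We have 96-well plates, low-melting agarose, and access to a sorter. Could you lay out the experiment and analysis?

The most important choice is to run untreated controls from both 3% and 10% FBS. Five days in 3% can nearly eliminate colony formation by otherwise competent cells, without rescue by 10% in the agar. A matched control alone could thus exaggerate the gain, while a full-serum control alone could mask it.

1. Pilot untreated cells after five days at each serum level, and use the counts to choose density and imaging. The effect is known only qualitatively in one line, with no established mechanism, threshold, or duration. If your stock shows no dependence, the matched pair is enough.

2. Otherwise, set up vehicle and camptothecin at both levels. If you can manage only three arms, omit the drug in 10%.

3. Hold each serum level from seeding onward. Any attachment or recovery period in full serum could shift the baseline, so make it identical within pairs.

4. Collect every arm the same way into 10% FBS, and count viable cells three times.

5. Retain the large, granular cells. This senescence-enriched fraction can outperform smaller cells in agar despite growing poorly on plastic.

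6. Set 50 µL of 1% agarose in each well. Overlay 5,000 viable cells in 100 µL of 0.35% low-melting agarose, adjusting cell number if the pilot requires it. Use 10% FBS in both layers and plate triplicates.

7. Score all arms together between days 10 and 20. Efficiency is colonies divided by viable cells plated. Report drug minus vehicle at each serum level, avoiding fold changes against nearly empty wells.

8. Inspect the 10% vehicle wells first. Growth there, with none from viable 3% controls, indicates a working assay and a suppressed baseline. If neither grows, troubleshoot viability, the gel, and your stock's competence.

9. Claim a broader gain if camptothecin raises efficiency at both levels. If survivors surpass only the 3% vehicle, report an increase after low-serum culture and explain that the drug may have maintained or restored existing capacity.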